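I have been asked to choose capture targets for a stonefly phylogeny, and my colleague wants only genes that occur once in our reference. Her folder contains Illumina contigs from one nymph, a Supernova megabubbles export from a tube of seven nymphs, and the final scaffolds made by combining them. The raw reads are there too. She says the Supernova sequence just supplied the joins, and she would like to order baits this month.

A megabubbles export writes out both haplotypes wherever it could phase them. A scaffolder can copy those alleles into separate places, so I should judge this reference by its most redundant ingredient, even one used only for joins. Pooling probably makes matters worse. I expect many, perhaps most, complete BUSCOs to appear twice, which means my single-copy filter would discard good targets wholesale.

I will run BUSCO on both inputs and the final scaffolds to see where copies enter. If the guide is responsible, the bait order must wait for a rebuild. I will request linked reads from one nymph, export in pseudohap2 style, and take just one of the two files. Re-exporting the pool would be cheaper, but that remedy is untested.

I cannot assume the new file is clean either. Duplicated BUSCOs, stretches at half the normal coverage, and a length beyond that nymph's k-mer estimate would point to residual alleles. In that case I will apply Purge Haplotigs and measure again. Target selection comes after rescaffolding and a last BUSCO run.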